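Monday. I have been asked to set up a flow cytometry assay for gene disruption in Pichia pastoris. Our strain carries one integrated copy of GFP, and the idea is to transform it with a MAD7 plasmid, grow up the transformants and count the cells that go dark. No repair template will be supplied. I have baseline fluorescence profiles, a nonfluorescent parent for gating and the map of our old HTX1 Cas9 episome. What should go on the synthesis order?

My first impulse is to drop human-codon MAD7 into the old map and keep the SV40 nuclear localization signal. In this yeast that would probably leave almost every cell green. A cytometer changes how I count mutants, but the enzyme still has to work in the same nucleus.

So I will specify the complete MAD7 reading frame, minus its stop, then the localization signal from the host's Set7 protein, then a stop. SV40 comes out, as I have no basis for stacking the two.

The DNA encoding MAD7 needs equal care. With Set7 attached, one human optimization can be several times better than another, although the protein is identical. I will request a sequence proven with that signal and write "do not optimize" on the order. My fallback is the developer's E. coli-optimized gene, or several human versions run side by side. Pichia codons are tempting, but Set7 may give nothing with them. I am choosing a pair.

The guide goes between ribozymes on the other side of HTX1, using the developer's E. coli scaffold. That is a smaller decision.

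Support for these choices comes mostly from one locus and one vector, so I will check the build on GUT1 first. I will compare colony yield with empty vector, patch 40–70 unselected picks from the transformation plate onto glycerol, and sequence several poor growers. Very few colonies would make me suspect toxicity. Plenty of colonies with little editing would send me back to the signal and coding sequence, along with the guide.

Then I will try several GFP guides and sequence dark clones. For clone recovery, I will measure the edited colony fraction p and choose n so that 1 − (1 − p)^n is at least 0.95. At p = 0.6, four colonies suffice.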